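A biochemist naturally assumes that cold and standard protease inhibitors keep proteins intact during a binding experiment. Yet a truncated protein can break down in the extract while its full-length counterpart survives, possibly because the proteasome, a protein-destroying complex, remains active. It then looks like a poor binder.

Blood laboratories face a comparable trap. Platelets in citrate tubes gather into clumps during hours of gentle rotation, and a normal donor can appear short of them. In each case, a change during handling gets attributed to the source of the sample.

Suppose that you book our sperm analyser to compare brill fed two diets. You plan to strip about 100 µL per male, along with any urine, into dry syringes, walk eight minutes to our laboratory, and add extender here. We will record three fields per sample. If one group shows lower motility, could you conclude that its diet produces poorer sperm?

Not yet, because the samples travel unstabilised, and ongoing reactions need not affect both groups equally. Your sperm could lose function in transit as platelets drop out of a count. If one group releases more urine, it could suffer selectively, like the truncated protein, and its feed would be wrongly blamed.

Senegalese sole milt loses motility and storage life after only minutes undiluted, probably because urine activates the sperm. We suspect the same in brill, but you need a pilot. Preload syringes with about 400 µL of an extender that keeps brill sperm at rest, and draw milt straight in, urine included. Collect a dry sample from each male too, alternating the order, and compare motility on arrival and after refrigeration. If preloaded samples do better, use that method for both diets.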